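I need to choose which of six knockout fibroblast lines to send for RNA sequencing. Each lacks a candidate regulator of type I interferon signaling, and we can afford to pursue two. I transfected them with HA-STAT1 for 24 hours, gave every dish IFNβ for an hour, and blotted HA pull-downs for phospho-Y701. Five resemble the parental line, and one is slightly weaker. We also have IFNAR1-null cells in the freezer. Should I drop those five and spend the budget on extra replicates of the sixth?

Keep all six for now. STAT1 can be phosphorylated on Y701 simply through being overexpressed, even in cells without IFNAR1. A line that has lost most of its response could therefore look normal on your blot. Your bands show that a kinase reached HA-STAT1, and purifying the tag cannot tell you whether the receptor was involved. Build the shortlist this way.

1. Repeat the stimulation in untransfected cells and measure endogenous STAT1. This matters most. Thaw the IFNAR1-null line, and give it, the parent, and every candidate both an untreated and an IFNβ dish.

2. If later work requires HA, try less plasmid, or weak stable or inducible expression, aiming for the native STAT1 level. Accept a condition only if the parent responds clearly and the receptor-null cells show little signal.

3. In any tagged experiment, keep the treated and untreated pairs for every genotype, and add empty-vector and untransfected controls.

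4. Blot input lysates, and quantify tagged and native STAT1 separately where they resolve. Native STAT1 in a transfected dish can also become phosphorylated, so it cannot replace the untransfected control.

5. Calculate induction as (phospho-Y701/total STAT1 after treatment) divided by (phospho-Y701/total STAT1 without treatment). Expect well above one for the parent and around one for the null line, wherever its bands are measurable.

6. Trace any resting signal. If empty vector produces it and losing IFNAR1 removes it, suspect secreted interferon. If it follows STAT1 dose and remains without IFNAR1, suspect overexpression. Both may contribute in parental cells.

7. Sequence up to two lines with the clearest reproducible change in endogenous induction, alongside the parent.

Evidence for this background is limited and mostly qualitative, and tagged STAT1 reports faithfully in some cells. No safe expression threshold is known, and lowering expression has not been validated as a cure. Your own controls will show whether the original ranking was trustworthy.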